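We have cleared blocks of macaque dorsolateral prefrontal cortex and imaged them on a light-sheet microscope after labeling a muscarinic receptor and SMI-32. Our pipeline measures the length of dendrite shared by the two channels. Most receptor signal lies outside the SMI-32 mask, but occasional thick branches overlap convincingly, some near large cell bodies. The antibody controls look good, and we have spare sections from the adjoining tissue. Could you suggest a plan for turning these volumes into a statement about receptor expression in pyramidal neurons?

First establish which cells own those branches. SMI-32 labels the dendrites of some large multipolar neurons that are probably interneurons. If your receptor is restricted to interneurons, these uncommon cells could contribute all the shared length. Their staining is real, so controls will not flag it, and large size helps little because SMI-32 favors large cells. Call them "large SMI-32-positive neurons of undetermined type" while you do the following, giving most effort to steps 2 and 3.

1. Survey the receptor channel alone. If it shows mainly scattered multipolar cells while unmistakable pyramidal neurons are blank, suspect that the overlapping cells are interneurons too.
2. Trace the shared branches back to their somata, using confocal stacks wherever the light-sheet resolution is inadequate. Require a pyramidal soma and a dominant apical dendrite heading toward the pia. Score several similar radiating dendrites as multipolar, and leave disconnected branches unclassified.
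3. Stain your spare sections for the receptor with neurogranin or CaMKIIα. Real pyramidal expression should show up again with this independent marker.
4. Retain the receptor antibody and conditions as far as possible. If host species or uncleared tissue forces a change, verify that the large receptor-positive cells are still visible, because faint staining can conceal overlap.
5. Test for GAD67 and subtype markers such as parvalbumin, preferably in the same cells as SMI-32. A GAD67-negative soma is inconclusive, since some interneurons have too little there to detect.

Report "pyramidal" if shape and the independent marker both support it, "multipolar neurons, probably interneurons" if both go against it, and "unresolved" if they conflict. Save "GABAergic" for directly labeled cells.

The evidence behind this concern is thin. Such cells have an unmeasured frequency and were not directly shown to be GABAergic, so your receptor may yet prove to be in pyramidal neurons.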